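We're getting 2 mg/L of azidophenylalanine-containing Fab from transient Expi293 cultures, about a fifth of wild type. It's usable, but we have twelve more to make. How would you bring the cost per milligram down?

I'd spend one small optimization round on titre before making the twelve. A fifth of wild type is respectable, but medium and transfection reagent usually cost much more than the azidophenylalanine, so those are where the savings lie.

1. Replace ExpiFectamine with PEI MAX, if you haven't already. Start with 1 µg DNA per mL of culture and 3 to 4 µg PEI per µg DNA, at about 3 million cells/mL. Even a somewhat lower titre can be cheaper per milligram.

2. Screen plasmid ratios on two representative Fabs in 3 mL deep-well cultures. Suppressor tRNA is often limiting, so use a multicopy cassette and try Fab to suppression plasmid ratios of 2:1, 1:1 and 1:2. Also try a twofold excess of the chain carrying the TAG. If the tRNA genes share a plasmid with a strong Pol II cassette, such as CMV-synthetase, that can lower their output, so include one condition with them on their own plasmid. Combined vectors often work well, so switch only if titre improves.

3. Test eRF1 E55D at 5 to 20% of the DNA. It can improve amber suppression substantially, though too much hurts the cells. Make sure both chains end in TAA.

4. Titrate the amino acid at 0.25, 0.5, 1 and 2 mM, added at transfection, then buy one bulk lot for the campaign.

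5. With PEI, try about 3 mM valproate and a feed the next day. Compare harvests on days 4 to 7 by conjugatable yield, because the azide can be reduced to the amine in culture.

6. Express all twelve at small scale first, then size each culture to the amount you need. Reuse the affinity resin with cleaning between Fabs, choosing CH1 capture to exclude free light chain.

If the labelling position is flexible, compare three or four constant-domain sites, since site effects can be severalfold and the winner should carry across the panel. Protect everything from light, avoid DTT and TCEP, and confirm incorporation by intact mass.

A stable synthetase/tRNA pool is worthwhile if more panels will follow. If you only need a site-specific handle, an engineered cysteine or sortase tag should get you much closer to wild-type yield.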